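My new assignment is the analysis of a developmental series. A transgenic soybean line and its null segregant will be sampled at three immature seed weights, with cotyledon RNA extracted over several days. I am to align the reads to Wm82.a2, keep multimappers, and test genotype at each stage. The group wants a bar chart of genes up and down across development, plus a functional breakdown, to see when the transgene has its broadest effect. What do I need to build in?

Before drawing any bars, I must search every stage's hit sequences against known nuclear and organellar rRNAs. This annotation lists stretches of ribosomal DNA as ordinary genes, and in cotyledon data with multimappers they can enter by the dozen, nearly all with the same sign. They can be a quarter to a third of the genes down in a transgenic line, enough to make me pick the wrong stage. I can't rely on significance, fold-change, abundance or isoform filters, because they pass those.

I'll read the doubtful alignments myself and tag the confirmed models. Ribosomal protein genes get a different tag, as they make true mRNAs and may go the other way. A stage without matches can be read normally.

Given matches, I'll divide rRNA-matching reads by total reads for every library, taking care to count reads once each and not once per alignment. I'll plot that by genotype within stage, color it by extraction day, and look into any stray point. If libraries of the same genotype and stage separate by day, that suggests handling. If the split follows genotype, I can't yet call it artifact or biology. I would ask for fresh extractions of both genotypes side by side, with rRNA assayed on material that has had neither poly(A) selection nor depletion.

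Should the fractions be uneven, my first attempt will be to delete the tagged rDNA rows, renormalize and rerun the contrasts. That gets them off the lists, though any gain for the other genes is unproven.

The chart will show up and down counts at each stage both including and excluding rDNA, with the rDNA count printed alongside. I'll take the functional breakdown, and my choice of the most affected stage, from the counts that exclude it.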